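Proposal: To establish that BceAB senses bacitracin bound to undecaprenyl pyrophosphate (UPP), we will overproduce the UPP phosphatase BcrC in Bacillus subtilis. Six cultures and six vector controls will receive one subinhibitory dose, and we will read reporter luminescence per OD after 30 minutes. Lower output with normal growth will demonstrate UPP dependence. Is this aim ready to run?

Review: Not yet, because it infers a specific requirement from a loss of signal. Driving one reaction hard can weaken a cell's responses generally, and one dose cannot distinguish that from a shortage of target. Excess BcrC can halve this output despite normal growth and viability, while also weakening responses to drugs with other targets. The cause is unknown, and other labs' results are mixed, but the applicants could credit UPP with an unrelated loss.

They should check their own strain by running full subinhibitory dose curves, adding a complemented bcrC deletion to accumulate UPP, which may give a cleaner answer. Compare raw plateaus, then normalize each curve and fit its half-maximal dose (EC50). Repeat with mersacidin, which activates BceAB through lipid II. Claim UPP dependence only if the EC50 shifts for bacitracin and stays put for mersacidin.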